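Bare carbon nanotubes withstand heating to 400 °C in oxygen, so weight lost by polyamine-coated tubes is often counted as coating. However, coated tubes probably burn along with their polymer. The coating is then overestimated, even after subtracting a bare-tube blank.

Drug metabolism is often measured by disappearance from an enzyme preparation. Some greasy drugs also disappear without being metabolised, to an extent that differs between preparations for unknown reasons. A control borrowed from another preparation can invent turnover or hide it.

In both cases, a total has a second contributor that the blank fails to reproduce.

**Exercise**

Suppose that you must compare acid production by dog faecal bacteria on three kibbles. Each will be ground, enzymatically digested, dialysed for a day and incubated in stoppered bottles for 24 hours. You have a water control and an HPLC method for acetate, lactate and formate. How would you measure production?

**Solution**

The tempting measure, final acid minus the control, assigns everything left to one process. Acid arriving with a kibble would be miscounted like nanotube carbon, and it could vary among samples as background drug loss does. Human food digests can retain acids despite dialysis, so suspect the same here. An acid-rich kibble could falsely look the most fermentable.

Each kibble needs its own baseline, because an endpoint excess doesn't establish production. Sample every bottle immediately after inoculation, including digested, dialysed water controls. Centrifuge and freeze the supernatants. Starting differences will reveal any carryover. Calculate final minus initial concentration for each bottle, then subtract the control's change. A hypothetical fall from 9 to 6 mM is a net loss of 3 mM, even beside a control steady at 1 mM.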